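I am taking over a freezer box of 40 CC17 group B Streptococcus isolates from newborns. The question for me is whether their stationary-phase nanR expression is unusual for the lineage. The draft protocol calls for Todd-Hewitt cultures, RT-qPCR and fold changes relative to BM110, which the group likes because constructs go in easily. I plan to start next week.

To call anything unusual, I need a reference that is usual, and for nanR BM110 isn't. Constructs go in easily because it has no SagCOH1II. Around 90% of CC17 has that restriction-modification system, whose methylation upstream of nanR raises the transcript. The gap is there in stationary phase too. If this box is ordinary, about 36 isolates will be carriers, and I could mistake their higher readings for something special about isolates from newborns.

So typing comes before RNA. I'll run a SagCOH1II PCR on the whole box and the reference stocks, with COH1 as my positive. Then I'll give genomic DNA an hour with Cfr13I at 37°C. Protected DNA confirms methylation, provided that my BM110 control is cut.

For expression, I'll harvest at matched OD600, normalize nanR to gyrA, and compare the carriers with whatever noncarriers turn up. BM110 can stay as a comparator for that second group. I'm rewriting the protocol today so that COH1 is the strain set to 1.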